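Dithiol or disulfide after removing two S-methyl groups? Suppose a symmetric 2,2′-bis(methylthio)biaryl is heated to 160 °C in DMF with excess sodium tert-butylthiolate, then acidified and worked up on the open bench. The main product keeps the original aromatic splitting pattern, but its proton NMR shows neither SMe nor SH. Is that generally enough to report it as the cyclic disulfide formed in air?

No, because the product may contain only one sulfur. Those conditions can convert such a biaryl mainly into the dibenzothiophene, plausibly because a new aromatic ring forms. It has equivalent halves, the same splitting pattern, and no SMe or SH, so it fits everything you describe. I would consider it first.

Settle the number of sulfurs before their oxidation state. Obtain a high-resolution mass spectrum with soft ionization. For a starting mass M, the dibenzothiophene is M − 62.019, the disulfide is M − 30.047 and the dithiol is M − 28.031. Add elemental sulfur analysis if loss in the ion source is a concern.

Your existing spectrum offers an early clue. The protons ortho to the biaryl bond become strongly deshielded in the flat, fused system, often beyond δ 8. They should lie further upfield in a twisted dithiol or disulfide with similar substituents. Borohydride is another check, since it should reduce a disulfide to a reoxidizable thiol and leave a dibenzothiophene untouched.

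The scope of this closure is unknown, so check each new substrate.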